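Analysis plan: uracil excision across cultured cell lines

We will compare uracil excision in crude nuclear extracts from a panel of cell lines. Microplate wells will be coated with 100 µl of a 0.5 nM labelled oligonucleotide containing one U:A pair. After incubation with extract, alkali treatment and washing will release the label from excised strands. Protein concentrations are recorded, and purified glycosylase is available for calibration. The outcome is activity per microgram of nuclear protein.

The usual approach is to run extracts in the purified enzyme's buffer and add more protein if cleavage is weak. With so little DNA in the well, this can make an active extract look inactive. Expect slight cleavage at best, declining above roughly 0.5 µg per well, probably because other nuclear proteins cover the substrate. Moderate salt and blocking protein are not dependable protection.

1. Every sample and standard will contain nonspecific competitor DNA from the first plate onward, giving those proteins somewhere else to bind. This matters more than any other step. We will start with 1 µg/ml herring sperm DNA in buffer containing 100 mM NaCl.

2. If the coating or buffer changes, we will titrate competitor at the highest extract load and adopt the lowest concentration that maximizes cleavage without altering the standards.

3. To check substrate access, we will incubate spare wells with extract, then add excess purified glycosylase before the alkali. Less cleavage than in wells given only the purified enzyme will suggest masking.

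4. Retained signal from the standards will be fitted to y = A·exp(−Bx) + C, where x is activity. Samples will be converted using x = −ln[(y − C)/A]/B, excluding readings near the plateau C.

5. Each extract will be serially diluted, and we will report only loads where activity is proportional to protein. Falling activity per microgram will prompt another masking check. If activity is proportional but low, we will consider U:G substrate, which is processed about five times faster.

6. Lesion-free substrate must stay intact, and uracil glycosylase inhibitor should remove most activity wherever the glycosylase UNG dominates.

The 0.5 µg threshold rests on limited evidence, and the interfering proteins have not been identified. Extra substrate or DNA carried over in an extract may raise it, so steps 3 and 5 will establish our working range.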